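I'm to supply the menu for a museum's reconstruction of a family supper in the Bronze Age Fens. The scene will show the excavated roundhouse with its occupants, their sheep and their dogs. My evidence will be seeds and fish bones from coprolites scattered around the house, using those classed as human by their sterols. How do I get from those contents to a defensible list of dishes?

I could end up serving this family the dog's dinner. British Bronze Age coprolites with human lipids can be rich in dog DNA, so the menu must wait for a host check. I'll have their interiors shotgun sequenced with neighbouring sediment and a blank, then compare dog and human reads for abundance and ancient damage. Where damaged dog reads greatly exceed human reads and both controls, a dog is favoured, though eaten dog tissue is possible. Those pieces go into the catalogue as possibly canine, with both results, and their contents stay off the supper table.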